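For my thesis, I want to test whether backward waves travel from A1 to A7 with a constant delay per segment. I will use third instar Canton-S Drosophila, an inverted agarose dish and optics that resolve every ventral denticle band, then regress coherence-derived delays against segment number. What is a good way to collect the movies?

You won't miss having fluorescent boundary markers, since the denticle bands already give you segment lengths.

Consider instead how much repetition your calculation assumes. Frequency-based estimates become unreliable when an oscillation dies almost as it begins. Unprompted backward crawling is rare and usually finishes within two waves, so your delays would be few and scattered, and an orderly progression could look irregular.

There is an empirical fix, whose mechanism is unknown: tie one filament from multistrand dental floss around the thorax and leave it. Larvae then make 3–10 backward waves at a stretch, with abdominal lags that the available, limited evidence cannot distinguish from the isolated nervous system's.

Try out the tension on spare larvae, aiming for a visible waist ahead of A1 with intact cuticle and continuing peristalsis. Allow 30 seconds in the dish, then take 1–2 minutes of video at 30 frames per second. Use straight bouts of three waves or more, and confirm significant coherence before fitting your line.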